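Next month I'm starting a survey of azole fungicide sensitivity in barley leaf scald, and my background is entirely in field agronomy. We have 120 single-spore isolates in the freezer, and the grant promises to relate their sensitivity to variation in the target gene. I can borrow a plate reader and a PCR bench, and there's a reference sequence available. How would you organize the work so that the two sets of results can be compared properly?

I'd measure an EC50 (the dose halving growth) and sequence the target gene for every isolate, using the same culture and ID for both.

1. Revive the isolates now. Rhynchosporium needs two to three weeks on lima bean agar at about 18°C.
2. Pilot eight isolates in 96-well plates. Start with about 100,000 spores/mL in liquid medium and threefold dilutions from 30 mg/L down to about 0.002, keeping solvent constant. Read absorbance at the start and after 7 to 10 days. If clumping makes readings erratic, use colony growth on amended agar.
3. Test two locally relevant azoles, using technical-grade material (the desthio form for prothioconazole). Treat runs like field blocks: randomize isolates, repeat on another date, and always include untreated wells, blanks and the same two check isolates.
4. Check which gene your reference represents. Amplify CYP51B and send it for Sanger sequencing with overlapping reads. Also test for CYP51A, a related gene that only some isolates carry and that reduces sensitivity. A colleague's help with primers will save you weeks.
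5. Compare log EC50 among CYP51B variants, including CYP51A presence, field and run in the model. Isolates are your replicates, rather than wells.

Freeze spare mycelium as you go. If identical genotypes differ reproducibly, overexpression or efflux would be the next things to investigate.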